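Yeast with partly restored wall chitin can grow happily on rich agar containing calcofluor, a dye that inhibits chitin-rich cells. At a moderate dose, they look unrestored. A buffered synthetic medium exposes them, possibly by increasing chitin production.

Embryonic neurons can mislead us similarly. Stripes of guidance protein that repel one population leave another evenly scattered, yet with five times more protein, that second population gathers on them. In both cases, a test sufficient for strong responders turns a weaker response into an apparent absence.

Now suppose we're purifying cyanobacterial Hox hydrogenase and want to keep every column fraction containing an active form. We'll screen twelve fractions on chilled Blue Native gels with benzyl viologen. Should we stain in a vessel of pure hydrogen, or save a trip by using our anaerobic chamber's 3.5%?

Hydrogen corresponds to the stripe protein, and any form needing plenty of it to the scattered neurons. Its lane could stay blank, and we'd discard a good fraction. Raising the yeast dye risks inhibiting the wrong mutants, but here we can raise the input and check specificity directly.

Take the vessel. Chamber gas can conceal even a major Hox complex, probably because it supplies roughly thirtyfold less hydrogen. Seal the gel with anoxic 1 mM benzyl viologen, including a lane of deletion-strain extract. Flush with 100% H2 at a safely vented station, and hold it there until bands stop appearing. Choose fractions from that gel, using a chamber-stained duplicate only for comparison.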